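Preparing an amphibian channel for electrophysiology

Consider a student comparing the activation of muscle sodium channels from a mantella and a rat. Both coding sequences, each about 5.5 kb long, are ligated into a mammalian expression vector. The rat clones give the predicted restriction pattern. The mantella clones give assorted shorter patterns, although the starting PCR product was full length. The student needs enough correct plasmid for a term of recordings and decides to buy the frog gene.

The customary purchase is a gene codon-optimized for human cells. However, that process aims at expression, and the product may still rearrange in E. coli. It may retain or create repeats or cryptic bacterial promoters, although the mechanism is uncertain.

The better design goal is the greatest practical difference from the native DNA, with the protein unchanged. First, sequence the cDNA PCR product directly to obtain a reference that has never passed through bacteria. Replace each codon with its most different synonym, breaking ties away from any version that has failed. Remove new repeats, promoter-like motifs, extreme GC content and runs of rare codons. Calculate identity as matching bases divided by coding length, and prefer the lowest practical value, since no safe threshold is known. Verify the translation and order with automatic optimization disabled.

Support for this approach is qualitative and comes from poison frog NaV1.4. The student should therefore confirm stability on regrowth, digest and fully sequence every transfection preparation, and compare currents with those of mock-transfected cells.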